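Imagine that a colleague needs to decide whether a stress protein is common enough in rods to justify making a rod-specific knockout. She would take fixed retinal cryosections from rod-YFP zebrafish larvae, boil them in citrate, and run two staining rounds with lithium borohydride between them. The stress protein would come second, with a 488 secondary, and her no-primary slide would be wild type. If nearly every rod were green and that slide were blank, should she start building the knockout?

She should first look at unstained sections of the YFP line that have had her exact boiling and bleaching. In fixed zebrafish retina, YFP can outlast both, even though the boiling quenches GFP. Her microscope would record it together with the 488 dye, so nearly every rod could be green without containing any stress protein. A blank wild-type slide cannot exclude this, because it never held YFP. Experience differs from lab to lab, which is why she needs to check her own material.

I would ask her to proceed as follows.

1. Image the unstained sections before and after treatment at the staining exposure, beside a treated non-transgenic sibling. A workable retrieval is 10 mM sodium citrate, pH 6, at about 100°C for 20 minutes. Recheck whenever the line, age, fixation or heating changes.
2. Release the green channel only if it falls to the sibling's level. Otherwise, reserve it throughout and move the stress protein to far-red, or stain non-transgenic larvae. Remaining YFP costs a channel but identifies the rods for counting.
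3. Run the no-primary control on the reporter line.
4. Put weak targets early and persistent labels late. If a GFP line joins the experiment, recover its quenched signal with anti-GFP in the last round, since limited evidence suggests that this stain is hard to remove.
5. Bleach between rounds for 30 minutes in 1–2 mg/ml lithium borohydride under at least 300 lux of white light. This reduces Alexa Fluor 488 and 647. If an Alexa Fluor dye in the 555 channel resists, use pH 6 citrate at 60°C, for 30 minutes with secondaries or 20 minutes after hybridisation chain reaction.
6. Image every channel before restaining, because some signal can remain.

She should hold off on the knockout until she has recounted positive rods in a channel free of reporter.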